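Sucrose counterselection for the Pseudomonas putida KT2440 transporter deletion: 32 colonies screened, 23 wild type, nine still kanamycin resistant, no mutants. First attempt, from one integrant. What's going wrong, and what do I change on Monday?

My best bet is that this integrant resolves mostly back to wild type. The 23 revertants show that sucrose selection works, and one attempt doesn't imply essentiality.

- Recombination may favor one arm. Check that both are similar in length, around 700 to 1,000 bp, and sequence the insert. Integrants that entered through the weaker arm give more deletions.
- The mutant may grow slowly. Pick small colonies at 48 hours too, and supply a nutrient that bypasses the transporter if you know its substrate.
- The plasmid may have integrated elsewhere, which can only return wild type. Junction PCR will reveal this.

The nine resistant colonies probably reflect leaky or inactivated sacB, which is common in P. putida.

On Monday, test both junctions in six to eight integrants and take four forward, covering both crossover sides if possible. Grow them overnight without kanamycin, then plate dilutions on salt-free LB with 10% sucrose at 25 to 30°C. Patch for kanamycin sensitivity and screen about 24 per integrant with primers outside the arms.

Run that PCR on the overnight cultures too. A deletion band there, with no mutant colonies later, suggests rare or unfit mutants. If another hundred are all wild type, select for a marked deletion, or delete with a complementing copy present to test essentiality.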